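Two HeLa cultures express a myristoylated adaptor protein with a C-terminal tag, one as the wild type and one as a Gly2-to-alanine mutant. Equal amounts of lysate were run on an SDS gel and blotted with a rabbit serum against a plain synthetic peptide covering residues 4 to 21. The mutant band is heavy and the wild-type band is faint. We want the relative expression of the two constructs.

Band intensity is amount multiplied by recognition. The rabbit saw no myristate, and a neighboring myristate can nearly abolish recognition, even with polyclonal serum, SDS, and Gly2 outside the immunogen.

For total protein T, unmodified fraction f, and relative recognition r of the myristoylated form, signal is proportional to T[f + r(1 − f)]. As r approaches zero, only Tf remains, so abundant wild-type protein looks scarce.

Therefore, compare expression by probing the tag. Evidence for masking rests on one antiserum, so check yours against equal amounts of verified modified and unmodified protein.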